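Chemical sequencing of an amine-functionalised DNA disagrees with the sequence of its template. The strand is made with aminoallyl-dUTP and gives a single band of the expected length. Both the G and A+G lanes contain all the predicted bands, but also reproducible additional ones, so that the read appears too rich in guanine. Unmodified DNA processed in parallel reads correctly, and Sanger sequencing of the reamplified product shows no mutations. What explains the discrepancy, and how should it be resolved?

The extra bands most likely come from cleavage at aminoallyl-dU. Unlike thymine, it gives bands in both the DMS and formic acid reactions after piperidine treatment. A site that breaks in both lanes is read as guanine, so the substituted T positions make the sequence look G-rich. The Sanger result fits, because aminoallyl-dU is copied as T.

I would resolve it in this order:

1. Align the bands with the template-derived sequence, reading the G lane as G and aminoallyl-dU, and the A+G lane as A, G and aminoallyl-dU. The extras should fall at T positions in the extended region, but not within the primer. Use the sequence to distinguish them from G, since intensity is not a dependable guide. Allow for slightly slower migration of amine-bearing fragments.

2. Treat modified and unmodified DNA with piperidine alone, including untreated lanes. If the extras appear only in the treated modified strand, piperidine is sufficient. A clean piperidine-only lane does not rule out aminoallyl-dU, since DMS or acid may be needed first.

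3. If you need a cleaner ladder, use the copy made with dTTP. You could try 10 percent piperidine at 70 °C for 20 minutes, or acetylate an aliquot with sulfo-NHS acetate in bicarbonate at pH 8.3, but the mechanism is uncertain and neither may help, so run the original conditions alongside.

Should the extras not map to T, suspect a second labelled species and purify the strand on a denaturing gel.

Otherwise, accept the Sanger sequence and annotate the extras as aminoallyl-dU cleavage. Number the bands from the modified strand's own ladder, comparing the dTTP copy by pattern rather than exact mobility. For footprinting, exclude those positions and any guanine bands that overlap them.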